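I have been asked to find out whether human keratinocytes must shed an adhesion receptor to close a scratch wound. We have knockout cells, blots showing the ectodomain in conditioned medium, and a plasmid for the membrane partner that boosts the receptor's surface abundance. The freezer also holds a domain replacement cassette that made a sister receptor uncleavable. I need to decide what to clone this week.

I cannot assume the cassette transfers. The swap protecting fly Robo1 leaves Robo3 cleavable in culture and disrupts its partner binding. That is only one precedent, but slow closure here could likewise reflect too little surface receptor.

I will locate our cut by mass spectrometry and mutate narrowly around it. At matched expression, a usable mutant must release less ectodomain and lower fragment / (fragment + full-length). It must also still co-immunoprecipitate the partner and gain surface abundance with it as wild type does. Scratch assays come after those checks.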